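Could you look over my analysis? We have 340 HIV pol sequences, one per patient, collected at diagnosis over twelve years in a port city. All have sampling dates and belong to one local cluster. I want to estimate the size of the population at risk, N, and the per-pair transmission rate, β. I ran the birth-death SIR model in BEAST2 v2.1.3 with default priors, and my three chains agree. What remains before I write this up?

Cross-check N and β first. That setup can overestimate N about fivefold and underestimate β about tenfold, even when chains agree. Approximate Bayesian computation (ABC) with a tree-shape kernel tends to recover both much better. Keep BEAST2's removal and sampling rates, where ABC is weaker.

1. Build a rooted, dated, bifurcating maximum-likelihood tree.
2. Simulate ten SIR trees per parameter proposal, randomly pruned to 340 tips. Ladderize all trees and scale each to a mean branch length of one.
3. Obtain K by summing Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over between-tree pairs of internal nodes. Here d² sums squared differences in child branch lengths. Tips and mismatched child configurations score zero.
4. Average K(A,B)/√[K(A,A)K(B,B)] over simulations B against your tree A, giving k.
5. Using uniform priors and symmetric proposals, run 10,000 steps, accepting with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t.

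Suspect bias if BEAST2 gives higher N and lower β with similar βN. Other labs report mixed results, so test both pipelines on simulated alignments resembling your cluster.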